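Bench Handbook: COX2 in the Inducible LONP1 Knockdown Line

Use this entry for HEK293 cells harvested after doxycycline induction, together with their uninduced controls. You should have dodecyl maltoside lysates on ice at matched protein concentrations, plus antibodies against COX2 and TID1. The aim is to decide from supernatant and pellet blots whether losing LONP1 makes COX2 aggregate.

1. Before spinning, sonicate half of each lysate on ice, starting with eight 5-second pulses. Detergent alone can leave dispersible COX2 in the pellet.
2. Spin both halves at 20,000 × g for 15 minutes at 4°C, so only sonication differs.
3. Compare pellet/(pellet + supernatant), checking that aggregated TID1 stays insoluble, because excessive power could disperse real aggregates.
4. Infer aggregation if the induced cells' excess COX2 still pellets. Otherwise, record it as detergent-insoluble but sonication-sensitive, since release does not demonstrate correct folding.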